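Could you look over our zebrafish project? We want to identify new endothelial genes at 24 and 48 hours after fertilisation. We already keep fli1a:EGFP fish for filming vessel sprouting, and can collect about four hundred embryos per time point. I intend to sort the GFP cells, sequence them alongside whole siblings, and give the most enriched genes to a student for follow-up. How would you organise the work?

The usual approach is to sort on the trusted imaging line, but a sorter also collects all the labelled cells you have learned to ignore. Your line marks cranial neural crest derivatives and some blood cells too. Drosophila's breathless enhancer has the same weakness. It is known for trachea and midline, yet also labels amnioserosa, lateral ectoderm and endoderm, so tracheal enrichment is weak and a midline control cannot rescue it. The size of the problem in your fish needs measuring.

1. Plan for a more selective label. Consider another endothelial enhancer, or require both GFP and kdrl:mCherry. Put any replacement through the checks below.

2. Inspect entire embryos at both ages with the gain high, including regions you never film. Write down each tissue that would pass your colour criteria.

3. Sort small batches at three gate settings. Run qPCR on these and on whole siblings for cdh5, a marker of every additional labelled tissue, and an unlabelled tissue such as skeletal muscle.

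4. Read the sorted-to-whole ratios as a set. An exclusive marker rises by roughly p/f, where p is endothelium's share of sorted RNA and f is its share of embryo RNA. Expression elsewhere lowers the ratio, so one marker cannot establish purity. Persistent muscle RNA suggests carryover and calls for tighter gates. Arch or blood markers rising as far as cdh5 call for a different label.

5. After sequencing, group genes into bins 0.5 log2 units wide. Using ZFIN in situ records, tally vascular, ubiquitous, other-tissue and undetected genes in each. The last group may include staining failures.

6. If enrichment remains low, present the dataset as reporter-positive cells, and have your student confirm vascular expression by staining before starting functional work.

You can go on filming with the original line.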